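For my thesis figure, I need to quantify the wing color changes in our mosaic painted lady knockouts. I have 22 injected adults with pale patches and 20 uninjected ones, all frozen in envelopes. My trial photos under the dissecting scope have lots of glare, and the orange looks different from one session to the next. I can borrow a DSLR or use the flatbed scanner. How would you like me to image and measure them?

I'd use the flatbed scanner, because its fixed, even lighting should solve both the glare and the drifting orange.

1. Let the envelopes reach room temperature in a sealed box to avoid condensation, then cut the wings off at the base. Practice on a control.
2. Scan both surfaces at 1,200 dpi as 48-bit TIFFs, with all automatic corrections off. Include a color card and ruler, use a matte gray backing, and mix the groups within one session.
3. In Fiji, normalize to the card's gray patches and outline matching regions using veins as landmarks. Code the filenames and exclude damage. Check pale patches under the scope, since rubbed-off scales can mimic a phenotype.
4. Convert to Lab color and define pale from the controls, for example three standard deviations above their mean pixel lightness in that region. Measure percentage pale area and patch color, comparing with the opposite wing where it is unaffected.
5. Plot one point per butterfly beside representative scans, and compare affected area with a Mann-Whitney test. Report how many injected adults had no patches, too.

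If the scales still shine, or you need intact specimens, use the DSLR on a copy stand with two diffused lights at 45 degrees. Shoot RAW at ISO 100 and f/8, with fixed exposure and white balance. Crossed polarizers on the lights and lens remove stubborn glare.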